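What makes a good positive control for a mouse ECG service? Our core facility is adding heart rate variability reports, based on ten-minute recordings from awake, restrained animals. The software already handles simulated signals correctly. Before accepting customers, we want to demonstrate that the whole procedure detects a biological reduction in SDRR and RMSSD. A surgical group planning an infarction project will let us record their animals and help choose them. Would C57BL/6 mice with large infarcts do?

Choose animals that have high baseline variability on your own equipment, which probably means C57BL/6 × 129 F1 hybrids such as B6129SF1/J. Restrained C57BL/6 mice sit so near the floor that even a large infarct can leave both indices unchanged, and you could end up rejecting a sound procedure. Hybrids begin with around four times the SDRR and three times the RMSSD, and may lose 60–80% after infarction.

Treat that as a starting expectation. It rests on limited evidence, laboratories disagree, and its size in purchased hybrids against shams is uncertain. I would qualify the control as follows.

1. Obtain hybrids of both sexes, aged three to six months, and a few C57BL/6 mice for reference. Background appears to matter much more than sex.

2. Apply the acclimatisation your service will use, then record everyone for ten minutes. Proceed only if the hybrids are severalfold higher.

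3. Record before and ten minutes after intraperitoneal atropine at 0.5 mg/kg plus propranolol at 1 mg/kg. The strain gap should vanish if it is autonomic. A drop in RMSSD alone does not qualify a strain, since blockade roughly halves it in either background.

4. Calculate group sizes from the pilot spread, assuming a smaller effect than the one above.

5. Warn the surgeons to expect about half of infarcted hybrids to die. Allow 2.5 males or two females per survivor, adjusted to their own losses. Avoid pure 129 mice, which are prone to ventricular rupture.

6. Compare infarcted animals with shams at 3, 7, 14 and 28 days. Skip the first postoperative day, when surgery and buprenorphine distort the recordings.

7. Judge success on variability. Mean rate can stay level despite altered autonomic tone, because intrinsic slowing after chronic infarction may offset sympathetic acceleration.

Do not count on extra habituation or telemetry to rescue C57BL/6, as neither is an established fix.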